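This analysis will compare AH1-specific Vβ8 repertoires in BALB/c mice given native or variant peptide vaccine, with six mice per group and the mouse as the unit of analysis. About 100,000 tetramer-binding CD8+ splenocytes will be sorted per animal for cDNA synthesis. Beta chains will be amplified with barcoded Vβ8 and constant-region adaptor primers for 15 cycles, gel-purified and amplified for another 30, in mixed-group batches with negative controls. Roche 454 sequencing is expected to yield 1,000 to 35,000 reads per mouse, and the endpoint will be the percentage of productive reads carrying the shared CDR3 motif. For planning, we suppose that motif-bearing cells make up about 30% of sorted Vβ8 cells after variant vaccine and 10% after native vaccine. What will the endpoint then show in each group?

The straightforward reading is that the share of reads will follow the share of cells, giving about 30% after variant vaccine and 10% after native vaccine.

The main thing that could undo this is the 45 cycles of amplification, which could distort proportions if motif-bearing templates copied more efficiently or if very few molecules started the reaction. Here, all templates use the same primer pair and are nearly the same length, differing mainly over a short CDR3 stretch. About 100,000 sorted cells should supply thousands of Vβ8 templates or more, so chance events in early cycles will largely average out. Any remaining preference for the motif would act in both groups, which are processed together. Differences in transcript content among cells should likewise have little effect on a total pooled over so many.

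The uneven read depth affects precision without biasing the percentage. Even at 1,000 productive reads, the sampling standard error is roughly 1.5 percentage points at 30% and one point at 10%, against a gap of 20. Variation among mice will probably be larger, so each animal will contribute one equally weighted percentage to the comparison.

The straightforward reading therefore holds. The endpoint should average about 30% of productive reads in the variant group and about 10% in the native group, and will be read as a roughly threefold enrichment of the motif within the AH1-specific Vβ8 repertoire.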